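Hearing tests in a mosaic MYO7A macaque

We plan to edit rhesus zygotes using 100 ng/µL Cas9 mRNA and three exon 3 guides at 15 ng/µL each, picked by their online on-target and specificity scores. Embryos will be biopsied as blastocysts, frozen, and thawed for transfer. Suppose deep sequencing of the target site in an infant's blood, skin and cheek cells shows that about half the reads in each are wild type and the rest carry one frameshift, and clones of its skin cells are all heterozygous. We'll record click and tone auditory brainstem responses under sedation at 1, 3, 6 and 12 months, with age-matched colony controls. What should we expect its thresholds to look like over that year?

I first need to know whether any hair cells could lack both copies. Half wild-type reads could mean a mixture of unedited and doubly edited cells, but uniformly heterozygous clones argue against that. Cas9 made from injected mRNA can act for roughly a day or two, spanning the first cleavages, so the cochlea could harbour a different lineage. Yet late cutting with three guides should generate several alleles, and I see just one, at about 50%, in both mesodermal and ectodermal samples. That suggests one early edit. A hidden null population of a few percent would barely move thresholds, and a clear shift would probably require tens of percent.

Could half the gene dose run short? An exon 3 frameshift falls within roughly the first 50 of about 2,200 residues, so it should give a null allele without an interfering motor protein. Human carriers of such alleles generally hear normally, while dominant MYO7A deafness typically involves missense or in-frame changes.

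I would therefore expect normal click and tone thresholds at 1, 3, 6 and 12 months, within roughly 5–10 dB of age-matched controls, sharing any early maturational improvement and showing no progressive loss. This infant is effectively an unaffected carrier.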